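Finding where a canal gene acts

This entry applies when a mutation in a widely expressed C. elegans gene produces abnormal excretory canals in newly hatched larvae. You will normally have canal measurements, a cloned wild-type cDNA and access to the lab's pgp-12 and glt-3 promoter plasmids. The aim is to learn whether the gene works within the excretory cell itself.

Validate your promoter in embryos before claiming cell autonomy.

1. Image whole embryos throughout the gene's period of action, because pgp-12 and glt-3 reporters also label other embryonic tissues.
2. Describe rescue with either as only consistent with autonomy, since those tissues could contribute.
3. Confirm by rescue or ZIF-1-mediated depletion using the T28H11.8 promoter, whose detectable activity is confined to the excretory cell.
4. For depletion, include a tag-only, no-driver control, because endogenous ZIF-1 degrades ZF1-tagged proteins in early somatic cells. Use zif-1(gk117) if the protein is required then.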